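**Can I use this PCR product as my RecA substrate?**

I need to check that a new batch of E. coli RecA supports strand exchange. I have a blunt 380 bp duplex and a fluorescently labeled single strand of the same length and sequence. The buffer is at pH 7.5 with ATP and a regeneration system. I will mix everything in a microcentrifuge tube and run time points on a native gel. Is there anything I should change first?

Your duplex is suitable. Short, blunt targets become a problem when they are immobilized for force-free tethered particle measurements, where they barely react at pH 7.5. For that assay, one leaves 35–40 unpaired nucleotides at both ends of the anchored strand. Your reaction takes place free in solution, where blunt duplexes do exchange, so you have no reason to redesign the DNA or lower the pH.

Preincubate the labeled strand with RecA, ATP and the regeneration system in your usual magnesium-containing buffer, allowing at least one RecA monomer per three nucleotides. Add the duplex and incubate at 37 °C. Stop aliquots with SDS and proteinase K, then run them beside single-stranded and duplex markers. Exchange moves the label into the duplex band, so divide that band's signal by the total in the lane and plot it against time.

Include a reaction without RecA to reveal spontaneous annealing. If you have some of the old batch left, run it in parallel as your benchmark for activity.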